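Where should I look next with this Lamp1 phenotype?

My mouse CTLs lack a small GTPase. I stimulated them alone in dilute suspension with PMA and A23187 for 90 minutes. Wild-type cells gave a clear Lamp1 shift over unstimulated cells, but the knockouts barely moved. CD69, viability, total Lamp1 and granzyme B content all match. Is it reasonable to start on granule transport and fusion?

Yes. Failed drug rescue can mislead when targets are present, because the extra secretion they elicit still needs integrin adhesion. Your tubes contained no targets, and your controls responded clearly, so poor target attachment cannot explain the difference.

Go ahead and image granule movement, docking and fusion, and re-express the GTPase to confirm that it restores release. Labs get mixed results with these drugs alone, so check that the wild-type shift holds in independent cultures as you go. With activation and granule stores intact, a secretory defect is the sensible working explanation.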